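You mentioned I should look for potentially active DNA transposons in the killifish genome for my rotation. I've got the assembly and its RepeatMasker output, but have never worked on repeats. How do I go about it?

Look for families with many nearly identical, full-length copies, then check whether any copies retain an intact transposase and both ends. First find out which library RepeatMasker used. If it wasn't built from killifish, run RepeatModeler2 or Earl Grey and remask, because distant libraries miss young families and inflate divergence.

From the .out file, keep the DNA class and tabulate copy number, length and percent divergence for each family, joining fragments that share an ID. I'd start with families having at least ten copies over 1 kb and under about 2 to 3% divergence. Take the best ten or twenty forward. Tc1/mariner, hAT and piggyBac are good bets in fish.

Automated consensuses are often incomplete, so rebuild each one. BLAST it against the assembly, extract 20 to 40 good copies with 1 to 2 kb of flank, align with MAFFT and view in AliView. The element ends where the copies stop aligning. Look there for terminal inverted repeats and target site duplications, typically 2 bp for Tc1/mariner, 4 bp for piggyBac and 8 bp for hAT. Goubert and colleagues' 2022 "A beginner's guide to manual curation of transposable elements" walks through this.

Next, run getorf on individual copies, since a consensus can look intact when every real copy is broken. You want an uninterrupted transposase, roughly 340 amino acids for Tc1 or 600 or more for hAT, with a complete catalytic domain in a Pfam or CDD search. Some have introns, so try a spliced protein alignment before rejecting them. Use that domain to confirm the superfamily too, since RepeatMasker just copies the library's label, which can be wrong.

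Aim for a ranked shortlist giving intact copy numbers, divergence and end structure. Insertions that differ between strains are the best supporting evidence of recent movement, and gonad or embryo expression helps, though proving current activity takes new insertions or an excision assay. Take one Tc1 family all the way through by hand before scripting anything, as they're short and easy to recognise.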